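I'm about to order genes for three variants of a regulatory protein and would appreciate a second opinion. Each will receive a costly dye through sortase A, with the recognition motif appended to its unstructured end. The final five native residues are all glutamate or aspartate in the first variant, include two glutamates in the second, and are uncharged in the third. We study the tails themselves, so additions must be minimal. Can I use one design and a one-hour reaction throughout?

Your first variant needs its own design: place one glycine ahead of the motif. Being unstructured does not guarantee quick labeling, because a block of acidic residues at that position can hold the reaction back. One glycine can restore high conversion, although you should budget nearer four hours than one. A ten-residue glycine-serine linker is quicker, but alters too much of the region you study.

The third variant may work with direct attachment. The second is uncertain, since nobody has established how many acidic residues it takes, so order it both ways. All constructs should retain a glycine after the motif.

Before committing your dye stock, run miniature reactions at room temperature with the dye concentration you can afford. My time estimate assumes about a 200-fold excess of partner, and less may be slower or less complete. Record intact masses at 30-minute intervals through four hours. Pool each species with its solvent adducts, then divide product area by the combined product, unreacted and hydrolyzed areas. Give each variant its own stopping time, and compare each product spectroscopically with its native counterpart.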